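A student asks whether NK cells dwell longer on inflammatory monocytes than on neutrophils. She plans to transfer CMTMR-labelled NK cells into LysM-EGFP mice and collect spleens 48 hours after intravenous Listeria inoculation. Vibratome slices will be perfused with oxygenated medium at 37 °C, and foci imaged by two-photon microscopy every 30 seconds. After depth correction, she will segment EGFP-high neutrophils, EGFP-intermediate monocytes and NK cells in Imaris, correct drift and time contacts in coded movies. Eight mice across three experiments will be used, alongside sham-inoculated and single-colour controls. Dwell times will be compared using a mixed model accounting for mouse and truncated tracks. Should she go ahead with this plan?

Her comparison depends on correctly naming the green cell that each NK cell touches, so it helps to separate problems affecting all contacts from those that could bias one class.

Slicing removes blood flow, but warm, oxygenated perfusion should support local migration, and both cell types are compared in the same tissue. Thirty-second frames will miss fleeting touches but should resolve contacts lasting minutes. Bleed-through, drift and truncated tracks are already addressed.

Using EGFP brightness as identity is harder to defend. Neutrophils are generally brighter than monocytes in these mice, but two days of Listeria infection can recruit immature neutrophils with different reporter levels, while dying neutrophils lose EGFP. Resident macrophages also express the reporter. In a packed focus, a monocyte surrounded by bright neutrophils may be merged with them or assigned some of their signal. Depth correction fixes none of this, sham spleens lack such foci, and single-colour controls test only spectral separation.

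These errors could also track the outcome. A dim, immobile, dying neutrophil beside a slow NK cell would be scored as a long monocyte contact, producing the expected result consistently across all eight mice. Flow cytometry could show whether the populations overlap in brightness, but would not validate the Imaris assignments within a focus.

She should go ahead with one precaution, which is to validate cell identity in infected slices before the main series. In a pilot, she can fix slices immediately after imaging, stain for Ly6G and for Ly6C or CCR2, and match cells to the final frame, especially those touching NK cells. If the assignments agree, the plan can stand; otherwise she needs an independent marker during imaging. I am fairly confident that misclassification is a real risk, though its size is uncertain.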